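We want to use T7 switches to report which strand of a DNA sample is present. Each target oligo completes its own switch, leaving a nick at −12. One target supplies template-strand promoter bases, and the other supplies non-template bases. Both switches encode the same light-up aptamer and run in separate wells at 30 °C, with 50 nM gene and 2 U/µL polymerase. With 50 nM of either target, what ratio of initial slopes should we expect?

**Best answer:** You are treating two mirror-image assemblies as equally sensitive detectors. Once complete, they carry the same promoter sequence, but each has a discontinuity on a different face of the duplex. An enzyme can tolerate one far better than the other, and then a difference between detectors looks like a difference between samples.

Your first target leaves the template strand nicked, and your second leaves the non-template strand nicked. Equal amounts will therefore look unequal, and you would underestimate the second target.

The direction has to be learned from measurement, since intuition favours preserving the strand that gets copied. At −12 and 30 °C, the template nick gives nearly intact performance, and the non-template nick is markedly slower. The polymerase may bind it less well, though nobody has established that. Start by expecting about 2:1 in favour of the first well. The ranking is firmer than that number, so don't use it as a correction factor.

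If you can choose the targets, have both supply template-strand bases to switches with continuous non-template strands. Otherwise, calibrate each switch against known amounts of its own target, with the same enzyme batch and with intact and target-free controls. Use early slopes, since overnight saturation can conceal the difference.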